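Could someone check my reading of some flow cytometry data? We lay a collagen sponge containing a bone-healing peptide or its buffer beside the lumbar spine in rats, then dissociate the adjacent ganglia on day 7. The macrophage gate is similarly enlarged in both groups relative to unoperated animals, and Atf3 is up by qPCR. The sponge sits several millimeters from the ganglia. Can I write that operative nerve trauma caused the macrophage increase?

Your data cannot support that sentence yet. A collagen sponge holding just buffer can attract macrophages to nearby ganglia and nerves, probably without contact, so the gap does not exclude it. Nor does Atf3, which an operation can induce equally well on its own while leaving fewer macrophages. A cytometer has the same blind spot as a microscope when every operated rat carries a sponge.

The essential fix is to repeat the experiment with a third operated group that has the same exposure and is closed empty. Keep the unoperated rats as a baseline, though neither they nor the opposite side can stand in for this group.

Then take three differences for each readout:

- Empty closure minus unoperated gives the operation's effect.
- Buffer sponge minus empty closure gives the implant's effect.
- Peptide sponge minus buffer sponge gives the peptide's added effect.

Read Atf3 and macrophages independently. If the second difference is near zero for Atf3 but clearly positive for macrophages, trauma alone falls short.

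Collect at about day 1 for injury, day 3 for inflammatory transcripts and day 7 for macrophages. Reserve tissue for sections and count ED1-positive cells per area in ganglion and spinal nerve. Flow percentages shift with the recovery of other cells, and bulk CD68 mRNA may miss the difference. Also see whether the increase overlaps with pain or inflammatory gene expression, because late macrophages could be resorbing material or repairing tissue.

If you cannot repeat it, write: "Macrophages rose in both implanted groups, with no detectable added peptide effect. The buffer-soaked sponge probably contributed, but this design cannot distinguish it from surgery."

The effect has had little testing across products and may not apply inside the disc space, so estimate it yourself. You would need a saline sponge to isolate the buffer's role, and peptide without sponge to demonstrate an interaction.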